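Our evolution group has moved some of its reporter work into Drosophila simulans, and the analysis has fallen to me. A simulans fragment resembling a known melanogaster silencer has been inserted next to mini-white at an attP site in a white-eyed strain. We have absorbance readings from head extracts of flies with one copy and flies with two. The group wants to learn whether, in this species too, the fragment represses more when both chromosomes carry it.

What would a second copy do here without the fragment? In melanogaster, unsilenced mini-white can yield several times more pigment than a doubling predicts, depending on where it sits. Even there the evidence is limited, and I can't borrow a number for simulans. If our baseline is steep, an innocent-looking twofold increase would actually reflect pairing-sensitive silencing.

I therefore need an otherwise identical, fragment-free reporter at this very attP site in simulans. I'll rear one-copy and two-copy flies of both lines together, match their age and sex, and extract replicate pools of 30 to 50 heads.

For each line I'll divide one-copy pigment by two-copy pigment. Then I'll divide the fragment line's ratio by the fragment-free ratio, carrying through the uncertainty in all four values. A result clearly above 1 supports pairing-sensitive silencing, although readings near background make it imprecise.

The group will get all four values, plus control/test pigment at each copy number. A result near 1 would apply only to this site, so I would test others, with their own controls, before suggesting a species difference.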